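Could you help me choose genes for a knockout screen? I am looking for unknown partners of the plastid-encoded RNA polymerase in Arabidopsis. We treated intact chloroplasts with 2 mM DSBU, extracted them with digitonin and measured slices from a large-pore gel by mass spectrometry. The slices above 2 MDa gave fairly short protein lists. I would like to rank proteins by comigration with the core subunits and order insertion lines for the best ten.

Chloroplasts cross-linked while intact largely resist digitonin, so many of your candidates probably stayed in the pellet. Dodecyl maltoside would recover little above 2 MDa either. Before ordering seeds, repeat the preparation with 1 mM DSBU and extract in 1% SDS, relying on the covalent links to retain partners. Run the large-pore gel without Coomassie, using 0.1% SDS in the cathode buffer. Rank proteins that follow the core subunits at high apparent mass only when DSBU is present. Comigration in SDS does not prove a native complex, so prioritize candidates supported by interprotein cross-links.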